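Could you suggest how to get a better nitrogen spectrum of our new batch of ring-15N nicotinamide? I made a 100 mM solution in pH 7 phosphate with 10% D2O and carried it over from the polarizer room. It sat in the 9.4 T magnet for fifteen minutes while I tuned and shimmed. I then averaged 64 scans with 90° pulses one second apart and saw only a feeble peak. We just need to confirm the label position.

The fifteen minutes in the magnet tell me that you are observing thermal magnetization, which rebuilds in place. The trip down the corridor has no bearing on it.

Transport matters when this compound is hyperpolarized, because neutral solution loses that polarization within seconds at low field. In that case, use ordinary water at pH 12–13, with no need for a protective additive or transfer magnet. Lifetime improves well beyond the pKa, whereas D2O fails at neutral pH and hurts in base. Support for this is limited and mixed, so compare pH values yourself if you try it.

Your weak peak is ordinary saturation. With a T1 around 15 seconds, less than a tenth of the magnetization recovers between pulses. Keep your buffer, since base would only hydrolyze the sample during averaging. Use 30° pulses about 2 seconds apart, following cos α = exp(−TR/T1), and collect more scans. Leave proton irradiation off during the delay, because the negative NOE can reduce the signal. A peak near 300 ppm confirms the ring label.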